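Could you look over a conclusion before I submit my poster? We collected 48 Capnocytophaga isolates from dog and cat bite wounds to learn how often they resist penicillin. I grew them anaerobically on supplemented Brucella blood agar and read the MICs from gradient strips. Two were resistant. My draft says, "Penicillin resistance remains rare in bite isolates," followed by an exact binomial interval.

The word "rare" depends on the 46 susceptible results, and those need confirming. Strips can place penicillin MICs too low in anaerobically grown Capnocytophaga, hiding perhaps half of the resistance or more. That size is poorly established, so you must measure it in your own collection. A binomial interval makes no allowance for it.

Run all 48 by agar dilution. Use Brucella agar containing 5% sheep blood, hemin, vitamin K and twofold penicillin steps around the breakpoint. Inoculate about 100,000 colony-forming units per spot, include reference strains and drug-free plates, and read after 48 hours of anaerobic incubation. Classify both sets of MICs with the same breakpoint.

Put the agar dilution rate on the poster. Also give the share of agar-resistant isolates that the strips called susceptible, which should be no more than 3%.

If the deadline comes first, give your interval and write: "Two of 48 isolates (4%) were resistant by gradient strip. Strips can miss penicillin resistance in this genus, and susceptible results were unconfirmed, so the true frequency may be substantially higher."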